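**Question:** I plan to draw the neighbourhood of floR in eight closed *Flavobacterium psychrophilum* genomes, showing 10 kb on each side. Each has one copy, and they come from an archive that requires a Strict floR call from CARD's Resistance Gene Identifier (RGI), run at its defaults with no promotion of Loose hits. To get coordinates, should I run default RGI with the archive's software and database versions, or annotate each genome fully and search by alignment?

**Best answer:** Your first route relies on an automatic acceptance rule, which causes trouble when real cases lie on its wrong side. In electrophysiology, amplitude requirements made for large currents would probably reject many valid recordings from small cells. Likewise, RGI's bitscore cutoff can relegate a complete, 99%-identical floR to its hidden Loose category, so claims of absence need those hits and a second tool.

Your set has no rejected copies to lose. Each genome's only floR must pass that very cutoff to be in the archive, and you're using the same versions.

Take the default RGI route. Read the contig, start, stop and orientation from each floR row, extract 10 kb on either side, and annotate just those stretches for your figure.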